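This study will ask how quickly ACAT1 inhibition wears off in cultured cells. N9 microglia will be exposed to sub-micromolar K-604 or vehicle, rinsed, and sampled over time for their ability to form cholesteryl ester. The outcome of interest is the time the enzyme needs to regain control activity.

Recovery will be measured by reconstituting lysates into mixed micelles containing excess cholesterol, where earlier inhibition stays visible despite solubilization and dilution. Oleate labeling of intact cells will not serve, because it rebounds well beyond control after K-604 is withdrawn.

Identically handled groups will be lysed before rinsing and 30, 60 and 120 minutes later. Reconstituted samples will receive radiolabeled oleoyl-CoA for ten minutes at 37°C, and cholesteryl ester will be extracted, separated by TLC and counted. We will declare recovery when activity per milligram of protein matches concurrent vehicle, which takes about an hour.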